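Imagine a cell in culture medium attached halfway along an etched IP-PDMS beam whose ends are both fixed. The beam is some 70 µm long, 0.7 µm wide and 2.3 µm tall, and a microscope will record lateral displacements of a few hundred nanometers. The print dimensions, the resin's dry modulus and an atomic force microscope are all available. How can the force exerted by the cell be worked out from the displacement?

Measure the beam's stiffness in liquid, pushing along the cell's line of pull. The camera records δ = F/k, where k belongs to the immersed beam. Substituting another stiffness k′ returns F′ = (k′/k)F. That ratio is about six for a calibration in air, and roughly one third to one eighth for models. Warming or two days in medium leaves the immersed k nearly unchanged.

To find k, mount a matching beam at 90° in medium and press slowly, up to 2 nN, with a calibrated tipless cantilever of stiffness k_c near 0.005 N/m. Tilted by θ, the cantilever has an effective stiffness K = k_c/cos²θ along the piezo axis.

On rigid substrate, only the cantilever yields, so reaching a load P takes travel P/K. At midspan, the beam yields in series, and the travel is P/K + P/k. Slopes vary inversely with travel, so the rigid slope divided by the beam slope is S = 1 + K/k. Rearranging gives

k = k_c/[(S − 1)cos²θ].

Multiply the cell's displacement by this k to obtain its force.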